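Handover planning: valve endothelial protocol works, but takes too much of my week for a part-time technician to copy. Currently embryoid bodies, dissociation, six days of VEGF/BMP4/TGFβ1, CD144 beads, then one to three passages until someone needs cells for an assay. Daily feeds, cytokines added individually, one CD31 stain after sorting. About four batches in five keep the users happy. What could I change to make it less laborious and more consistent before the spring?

My biggest saving would be to make a few large batches and freeze them, so the technician mostly thaws cells to order. I'd work in this order:

1. Bank at one fixed point. I'll try one passage after sorting, at 0.5 to 1 million cells per vial in 10% DMSO, and compare thawed with fresh cells in the users' assay. Everyone then uses the same passage.
2. Premix the cytokines. Single-use aliquots at −80°C make each feed one addition.
3. Test feeding every 48 hours. I'll split three batches against daily feeds, keeping stage changes on schedule and comparing yield and assay response.
4. Set release criteria. I'd start with at least 90% CD31/CD144 double positivity by flow, 80% viability after thawing, and a response in the main assay, with NFATC1 as a supporting identity check. Cells made with BMP4 and TGFβ1 can stain well and later turn mesenchymal. How soon varies between labs, so I'll also stain untreated wells for CD31 and ACTA2 when that assay ends.
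5. Standardise the input. That means fixed iPSC confluence, cells per embryoid body and reserved cytokine lots, after checking what my failed batches shared.

If thawed cells perform poorly, I'll try banking the dissociated progenitors, or run scheduled batches that users book. Switching to monolayers would need too much revalidation for a protocol that already works four times in five.

Before spring, I'll leave time for one shared run and one solo run from the written protocol, with my bank as cover.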